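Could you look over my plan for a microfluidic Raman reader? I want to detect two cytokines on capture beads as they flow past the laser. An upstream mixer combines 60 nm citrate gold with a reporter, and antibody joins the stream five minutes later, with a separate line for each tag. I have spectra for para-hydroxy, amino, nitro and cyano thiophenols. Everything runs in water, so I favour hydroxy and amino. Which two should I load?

Load nitro and cyano. Until antibody arrives, your gold depends on negative charge, which falls as thiols displace citrate. Electron-withdrawing groups preserve that charge, while hydroxy and amino donate electrons and cause precipitation despite their polarity.

Rank by Hammett σp first: nitro is 0.78, cyano 0.66, hydroxy −0.37 and amino −0.66. Then compare spectra among the strongly positive candidates. Their bands at 1336 and 2225 cm⁻¹ separate easily. Your mixer may shift the stability boundary, so confirm that the outflow stays red and absorbs like uncoated gold near 539 nm.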